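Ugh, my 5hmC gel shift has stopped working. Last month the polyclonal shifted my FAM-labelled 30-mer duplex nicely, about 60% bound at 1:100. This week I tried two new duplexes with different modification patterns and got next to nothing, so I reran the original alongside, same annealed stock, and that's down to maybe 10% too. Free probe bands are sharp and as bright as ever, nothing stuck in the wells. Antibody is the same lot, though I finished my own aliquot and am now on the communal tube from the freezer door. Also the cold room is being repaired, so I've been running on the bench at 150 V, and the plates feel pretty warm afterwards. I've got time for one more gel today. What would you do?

I'd run it cold, with an unused antibody aliquot if you can find one. My best bet is that the warm gel is dissociating the complex, with a tired communal tube second. Your probe sounds fine.

Prechill the gel and buffer, pack the tank in ice water, and run at 80 to 100 V, just long enough to resolve the shift. Use only the original duplex: probe alone, then communal antibody at 1:100, 1:50 and 1:25, plus the same series with any fresh aliquot.

If communal 1:100 returns to about 60%, it was heat. If only fresh or extra antibody restores binding, replace the tube and store aliquots away from the door. If nothing shifts, remake the buffers and dot blot the antibody against known 5hmC DNA.

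Retest the new duplexes once the original works. If they still barely shift, your polyclonal may bind 5hmC poorly when the CpG's opposite strand is unmodified. Check by annealing the same 5hmC strand to C, 5mC and 5hmC partners.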